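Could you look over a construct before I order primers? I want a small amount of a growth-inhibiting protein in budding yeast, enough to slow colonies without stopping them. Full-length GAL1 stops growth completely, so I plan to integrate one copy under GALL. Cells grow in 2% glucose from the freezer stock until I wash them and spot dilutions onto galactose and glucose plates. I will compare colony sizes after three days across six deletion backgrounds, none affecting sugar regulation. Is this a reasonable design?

Picking a weakened promoter is the usual move, and its flaw is that lower output need not mean a tighter off state. That matters when cells wait in raffinose, where repression rests on Gal80. There GALL leaks more than GAL1, probably because it has lost one of two adjacent Gal4 sites.

Your cells, however, stay in glucose until they reach the plates. Glucose adds repression through Mig1 and supplies the off state, and low induced expression is exactly what you want. Go ahead with GALL.

1. Integrate the construct and verify a single copy in each background, so that dosage is comparable.
2. Grow the cultures in glucose to similar densities, harvesting while they are still growing exponentially.
3. Wash them well and spot matched dilutions onto both kinds of plate, alongside an empty-vector control for each background.
4. Compare each strain's colony size with its own control on galactose, using the glucose plates to confirm normal uninduced growth.

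Expect a lag as cells leave glucose, which a three-day assay can accommodate. Your design needs no promoter screen.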